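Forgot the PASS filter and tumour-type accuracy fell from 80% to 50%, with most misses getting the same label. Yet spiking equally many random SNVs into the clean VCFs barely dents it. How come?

Most likely the rejected calls carry a pattern that the model mistakes for a tumour type, and a single artefact may account for most of the drop. Random SNVs add a fairly flat background, leaving the real spectrum peaks and regional differences recognisable. Failed calls concentrate in particular sequence contexts and genomic regions, much the same in every sample, so they push everything towards one label. That class may resemble the artefacts, or may just be where the model puts unfamiliar inputs.

The main suspects are sequencing or library damage, such as C>A from oxidation or C>T from FFPE, false substitutions in single-base runs such as guanine repeats, mapping errors piling up in repeats, and germline leakage, which adds CpG C>T and T>C changes. If you use driver features, junk calls in cancer genes could contribute too. A higher total count alone is an unlikely cause, since your spike-in controlled for that.

The quickest test is to feed the model only the non-PASS calls from each sample. If they nearly all get that same label, you have your explanation. To find the culprit, plot their 96-channel spectrum and counts per megabase against the PASS calls and the favoured class. Check the flanking sequence of channels inflated across unrelated tumour types, then remove each candidate's failed calls alone from the unfiltered VCFs and rescore. A dominant artefact will win back most of your 30 points, and far more than removing equally many other rejects. If none stands out, remove them cumulatively, or add rejects back to the clean VCFs one FILTER reason at a time. I'd expect low-burden tumours to flip first, as they have the least real signal.

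If the rejects alone don't reproduce it, check that your spike-in was a fair comparison. The numbers should match per sample, and the added SNVs must actually reach the feature matrix, since records with a wrong REF base or chromosome name can be silently dropped. Also check how your parser handles the multiallelic records common in unfiltered output.

For the fix, use the full filter, since the other rejects can still cost accuracy. Run bcftools view -f PASS inside the feature extraction step so it can't be forgotten, and confirm you're back at 80%. If the model must cope with messier calls, retrain with real rejects mixed in at varying levels, keeping each patient's versions in one fold. Use those rejects for future robustness tests too, because random noise flatters this model.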